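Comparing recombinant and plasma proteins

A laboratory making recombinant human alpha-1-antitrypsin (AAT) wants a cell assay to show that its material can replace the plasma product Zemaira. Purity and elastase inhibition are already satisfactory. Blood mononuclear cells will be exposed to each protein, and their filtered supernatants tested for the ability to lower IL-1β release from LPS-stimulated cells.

The customary comparison matches protein mass, which leaves the state of Cys232 uncontrolled. Filtrate activity follows this residue's free thiol. Zemaira, purified with a reducing step, has plenty, while thiol-poor recombinant AAT, like Prolastin, should do little or nothing. ATP-triggered assays favor the opposite, oxidized form.

Before expecting equal effects, assay thiols fluorimetrically after buffer exchange and divide blank-corrected thiol molarity by protein molarity (77 µM at 4 mg/ml). Evidence is limited and no threshold is established, so pilot each batch beside an active lot. Inactivity here does not imply poor antiprotease function.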